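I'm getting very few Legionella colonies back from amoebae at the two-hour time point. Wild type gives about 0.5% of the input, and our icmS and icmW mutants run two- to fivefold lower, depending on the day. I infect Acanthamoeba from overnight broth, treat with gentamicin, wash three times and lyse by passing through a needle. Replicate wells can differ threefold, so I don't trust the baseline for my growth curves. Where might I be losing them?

My best bet is that many never get inside, with further losses during washing. Recovering 0.5% isn't unusual without a spin, and lower icmS and icmW counts may be real, since these mutants survive poorly in amoebae. I'd concentrate on the threefold scatter, which points to handling.

1. Uptake may be low. Overnight broth isn't necessarily post-exponential, when Legionella becomes most infectious. Grow several dilutions and pick matched, motile cultures, usually at an OD600 of about 3 to 4. Spin them onto the amoebae at 500 g for 5 to 10 minutes.

2. You may be washing away amoebae, which is the likeliest source of scatter. Acanthamoeba detaches easily, so allow an hour for attachment, add warm buffer down the wall, and pipette it off without vacuum.

3. Needle lysis may be uneven. Fix the gauge and number of passes, starting with 27 gauge and five to ten passes, and confirm breakage under the microscope. Check that harvesting actually empties the well, too.

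4. Gentamicin carryover or poor plates may reduce recovery. Limit treatment to about 100 µg/mL for an hour, and use fresh BCYE at pH 6.9. Disproportionately few colonies at the lowest dilution suggest carryover. Dilute in water, since sodium inhibits virulent Legionella.

To separate these, run wild type in triplicate with and without the spin. Count amoebae before and after washing, inspect the lysates, and spike a known number of bacteria into lysate from uninfected, gentamicin-treated wells. Improvement with spinning implicates uptake, falling cell counts implicate washing, intact cells implicate lysis, and poor spike recovery implicates carryover.

For the growth curves, normalize each strain to its own two-hour mean from at least three wells, and include dotA as a nonreplicating control. If the baseline stays noisy, skip gentamicin and washing, infect at an MOI of about 0.1 in Ac buffer, which doesn't support extracellular growth, and follow total CFU per well.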